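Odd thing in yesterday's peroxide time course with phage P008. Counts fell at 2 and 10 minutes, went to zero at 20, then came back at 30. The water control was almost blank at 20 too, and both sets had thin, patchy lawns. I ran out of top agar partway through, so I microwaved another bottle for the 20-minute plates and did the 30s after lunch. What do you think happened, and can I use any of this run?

The freshly microwaved top agar was almost certainly too hot and killed much of your Lactococcus host. That explains the patchy lawns and why the water control failed too, which peroxide couldn't have caused. By the time you'd had lunch the bottle had cooled, so plaques reappeared. If the 30-minute plates came from that same bottle and had good lawns, that also rules out a badly made batch.

Record the 20-minute point as missing, not zero. The 2- and 10-minute counts are usable if their lawns and water controls were normal. The 30-minute point depends on what happened over lunch. If you neutralized it on time and only the plating waited, keep it provisionally, provided its water control matches the earlier ones. If it sat in active peroxide, even diluted, it had more than 30 minutes of exposure and should go. Either way, I'd repeat the run before fitting a kill rate.

If you still have the neutralized samples in the fridge, replate the 20s and 30s with their controls today. Include the 10-minute sample too, since agreement with yesterday's count would show that storage hasn't changed things, and you may recover the whole curve.

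For the repeat, melt about a third more top agar than you need and hold it in a bath at 46 to 48°C. Allow a freshly melted bottle at least 30 minutes there, longer if it's large, or dispense 3 mL portions, which cool much faster. Add calcium chloride to 5 to 10 mM after cooling, since P008 needs it to plaque well and it's easily forgotten in a replacement bottle. Stop each sample in catalase at its exact time and keep it on ice, then plate them all together, with a host-only lawn for each bottle of agar.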